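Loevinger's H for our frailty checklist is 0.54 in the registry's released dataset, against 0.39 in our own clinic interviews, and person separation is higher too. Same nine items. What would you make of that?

I wouldn't conclude that the checklist works better in the registry. Most likely it covers a wider range of frailty, since both H and person separation rise with sample spread even when items behave identically. Your 0.39 is conventionally a weak but usable scale.

A close second is processing before release. Filling gaps from the other items, enforcing consistency rules or deriving several items from one record field all make patterns artificially tidy. Assessors ticking boxes from an overall impression do the same. Less likely, your interviews are noisier, which double-rating 30 to 50 patients would show.

Read the data dictionary and ask the custodian for imputation flags and unedited responses. A registry file with no missing values is a strong hint of filling or exclusions. Recompute H with confidence intervals on directly observed responses, then on registry patients resembling yours in age, setting and diagnosis. Avoid matching on the checklist total, which itself distorts H.

If the gap closes at the first step, suspect processing and use the unedited data. If it closes at the second, it is case mix, and both figures are right for their populations. If it persists, compare item-pair H values to find items sharing a source. Meanwhile, quote 0.39 for clinic use and keep the datasets separate.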